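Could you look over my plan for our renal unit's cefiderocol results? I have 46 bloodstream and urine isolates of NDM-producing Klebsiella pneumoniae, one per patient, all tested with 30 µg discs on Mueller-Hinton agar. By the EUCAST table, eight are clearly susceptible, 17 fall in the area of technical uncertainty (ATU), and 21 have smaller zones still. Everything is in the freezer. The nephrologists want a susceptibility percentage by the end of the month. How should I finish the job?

The usual approach is to retest the 17 ATU isolates and call the other 21 resistant, but in NDM producers even zones below the ATU can be falsely resistant. Most of those 21 could prove susceptible, so determine minimum inhibitory concentrations (MICs) for all 38 and list them as pending meanwhile.

Use broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, because cefiderocol uptake depends on iron availability. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well showing only faint haze or a button under 1 mm. Call ≤2 mg/L susceptible and anything higher resistant, after checking your current breakpoint table.

Your percentage is 100 × (8 + the number susceptible by MIC) / 46. State the method beside it. Until then, 8/46 is only a provisional lower estimate.

Evidence for this error comes from a narrow range of materials and strains, so tabulate your MIC categories by zone group and send a few disagreements to a reference laboratory.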